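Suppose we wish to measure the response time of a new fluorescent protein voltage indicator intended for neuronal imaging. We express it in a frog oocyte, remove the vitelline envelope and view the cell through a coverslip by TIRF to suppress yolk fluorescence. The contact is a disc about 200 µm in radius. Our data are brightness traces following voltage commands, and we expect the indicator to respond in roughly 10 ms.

Brightness follows local voltage, so first consider how the disc charges. With radius a and capacitance per area C, its capacitance is πa²C. Current enters through a saline film of height h and resistivity ρ, whose effective resistance scales as ρ/h. Multiplying, with an approximate geometric factor from cable theory, gives

τ ≈ ρCa²/(6h).

For ρ = 0.8 Ω·m and C = 0.01 F/m², a 5 nm film implies about 10 ms, or longer with folding. A direct fit would therefore confuse charging with indicator speed.

Stickiness does not appear in the formula, and albumin adds only nanometres to h. Reaching 1 ms requires about 50 nm, while TIRF limits us to roughly 100 nm. It follows that we need a thin, saline-swollen polymer cushion.

High-molecular-weight polyethylenimine serves, notwithstanding its cationic charge. Treat clean glass with the 750 kDa polymer at about 8.6 mg/mL in saline for 30 minutes, then rinse well and keep it submerged. The resulting h is unknown, so measure τ using di-8-ANEPPS and accept only indicator time constants several times longer.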